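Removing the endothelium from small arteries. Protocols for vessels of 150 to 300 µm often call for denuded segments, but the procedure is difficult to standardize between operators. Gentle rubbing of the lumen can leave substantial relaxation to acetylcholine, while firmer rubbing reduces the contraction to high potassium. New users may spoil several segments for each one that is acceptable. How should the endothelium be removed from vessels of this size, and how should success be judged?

Rub the lumen with a hair while the vessel is mounted, working in small, tested increments. It is easy to rub again, but muscle damage cannot be undone.

1. Normalize the intact segment and record its responses to 60 mM potassium and, after precontraction, 10 µM acetylcholine.
2. Wash, then slacken the vessel, leaving the wires just far enough apart to admit the hair.
3. Insert a clean, smooth-tipped human hair, or a horsehair for larger vessels if it enters freely. Make five to ten gentle passes, working around the whole circumference.
4. Rinse, restore the normalized setting and rest for 20 to 30 minutes.
5. Retest at matched precontraction, as denuded vessels often need less agonist. If relaxation persists, add three to five passes without pressing harder.

Accept segments with less than 10% relaxation to acetylcholine and at least about 80% of their original potassium contraction. Good relaxation to 10 µM sodium nitroprusside confirms that the muscle can still dilate.

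For cannulated vessels, or if rubbing keeps causing damage, slowly pass 1 to 2 mL of air through the lumen, then flush with buffer. Detergents are harder to control. If only endothelial mediators need removing, use L-NAME, indomethacin, apamin and TRAM-34 together.

Operators agree best when they share the same hair type, pass count and acceptance limits, and practice on 300 µm vessels first.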